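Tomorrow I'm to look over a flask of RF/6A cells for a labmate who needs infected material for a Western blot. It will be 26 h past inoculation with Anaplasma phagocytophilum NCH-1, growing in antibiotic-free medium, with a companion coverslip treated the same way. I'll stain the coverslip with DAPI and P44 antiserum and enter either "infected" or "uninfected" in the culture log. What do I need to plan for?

A hurried conversion of this coverslip into a titer would come out too low, but all I'm entering is a yes or a no. I should keep those two jobs apart.

The difficulty arises when vacuole numbers stand in for the bacteria originally added. In these cells, vacuoles start emptying at around 18 h, and their progeny set up small ones in the neighborhood. By 26 h there are roughly four times fewer than there would be with release stopped. That is why a titration plate gets chloramphenicol at 16 h.

Nothing in my log depends on that number. A large original vacuole shows that the culture is infected, and a small second-round vacuole shows it equally well. I don't have to distinguish them or account for the ones that have gone. My labmate also wants a normally growing culture, so the medium can stay as it is.

I'll fix the coverslip in ice-cold methanol for 10 min and stain as usual. If I see intracellular vacuoles positive for both P44 and DAPI, I'll write "infected" and hand over the flask.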